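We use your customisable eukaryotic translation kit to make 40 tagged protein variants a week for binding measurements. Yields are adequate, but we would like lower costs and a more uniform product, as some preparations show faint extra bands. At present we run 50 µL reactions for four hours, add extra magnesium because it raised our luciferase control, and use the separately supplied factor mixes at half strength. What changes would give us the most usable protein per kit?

Start by returning magnesium to the recommended level and restoring the release factors to full strength. Extra magnesium can raise luciferase output while increasing miscoding and readthrough, and diluted release factors can add extended or unreleased products. Your control may miss this, because over several hours ribosomes short of release factors can read through the stop and make longer luciferase that still glows. How much this happens varies between systems, so check on a blot.

Test standard and extra magnesium against half and full factor strength on three variants, including two with extra bands. Those twelve reactions should be judged by correctly sized, binding-competent protein per unit cost. The bands will also guide you:

- Larger bands that disappear with RNase A are peptidyl-tRNA, which calls for more release factor.
- Larger, RNase-resistant bands suggest readthrough, so keep release factors at full strength and use tandem UAA stops.
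- Smaller bands suggest stalling, internal initiation or degradation. Check mRNA integrity, and use a C-terminal purification tag to exclude prematurely ended chains.
- Bands also present without template come from the kit or detection reagents.

Since yields are adequate, your safest saving is volume. A 25 µL reaction at full strength uses the same amount of factors as now and half of everything else, provided it makes enough for your assay. Then try reducing the other factor mixes individually.

Sample at one, two and four hours, and stop when full-length product plateaus. Prepare one master mix for all 40 variants, and include a reference variant weekly to catch drift in apparent affinity.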